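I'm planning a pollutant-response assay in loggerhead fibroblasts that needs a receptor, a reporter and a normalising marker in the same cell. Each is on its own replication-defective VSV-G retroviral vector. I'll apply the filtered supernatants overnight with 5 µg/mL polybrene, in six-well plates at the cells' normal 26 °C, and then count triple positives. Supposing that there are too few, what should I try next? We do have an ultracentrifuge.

Look first for a setting that was carried over from routine culture without anyone choosing it for this step. What keeps a host healthy for months need not suit imported components that have only hours to act, particularly if they come from a much warmer animal.

In your protocol that setting is 26 °C. Mammalian retroviral vectors deliver poorly to loggerhead fibroblasts there, probably because their enzymes are sluggish in the cool. Needing three multiplies the penalty. If infections are independent and each reaches a fraction p, then p³ of the cells get the full set. One third per vector gives about 4%, and halving p cuts that eightfold. You could easily blame weak supernatants and spend weeks concentrating adequate ones.

So change the temperature of the infection before spinning anything or adding polybrene, and preferably do so on your first attempt. Although the cells grow at 26 °C, they cope with a night at 37 °C, and around a third can then take up a single vector. Treat that as a rough guide. Under biosafety level 2 conditions, infect at about 40% confluence and hold the plates at 37 °C in humidified 5% CO₂ for 12–20 hours. Replace the inoculum with 2 mL of fresh medium and move them back to 26 °C. Count at day three and again between days five and seven, and confirm each of the three products by a protein or activity assay.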